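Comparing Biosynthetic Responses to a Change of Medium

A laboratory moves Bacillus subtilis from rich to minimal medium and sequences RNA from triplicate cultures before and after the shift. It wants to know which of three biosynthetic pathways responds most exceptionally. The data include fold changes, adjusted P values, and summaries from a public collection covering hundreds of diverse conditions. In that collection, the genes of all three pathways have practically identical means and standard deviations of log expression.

Fold changes can mislead when the genes being compared differ in transcriptional plasticity, their general variability across conditions. Habitually variable pathways then outrank constrained ones, and plasticity estimated from a large compendium should be regressed out before ranking.

Here, the three pathways have matching variability at matching expression levels, so none has a head start. Compare their ordinary log2 fold changes, summarize each pathway with its uncertainty across replicates, and check that its genes move together. The pathway with a clearly larger shift is also the one responding more unusually.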